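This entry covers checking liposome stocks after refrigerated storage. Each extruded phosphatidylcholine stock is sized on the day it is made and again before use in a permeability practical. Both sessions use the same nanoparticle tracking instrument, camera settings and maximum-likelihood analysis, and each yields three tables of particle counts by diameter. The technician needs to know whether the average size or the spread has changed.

Tracking weights vesicles by number, whereas dynamic light scattering weights them by intensity. Converting counts to bridge that difference can make broad samples look uniform. Here both datasets are counts obtained identically, so an ordinary comparison is sound.

1. Normalise each table to fractions pᵢ, which removes concentration differences.
2. Calculate m = Σpᵢdᵢ and Σpᵢ(dᵢ − m)²/m² from the diameters dᵢ, to separate average size from relative spread.
3. Compare changes between dates with replicate scatter, because smaller shifts may be noise.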